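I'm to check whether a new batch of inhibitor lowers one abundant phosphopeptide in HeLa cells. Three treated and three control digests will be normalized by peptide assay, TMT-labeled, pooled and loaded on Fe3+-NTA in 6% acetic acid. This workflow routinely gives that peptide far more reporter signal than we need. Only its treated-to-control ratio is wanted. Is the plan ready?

Unequal input would be the first objection, but the peptide assay covers that. I do notice that a tag goes on ahead of a binding step, and attachments can change how well their carriers are held. TMT-labeled phosphopeptides tend to escape Fe3+-NTA at this acid strength. For a deep survey I'd load in 0.5% acetic acid, near pH 3, and measure recovery with labeled material.

To mislead me here, though, the loss would have to either bury my peptide in noise or favor one channel. It has signal to spare under these very conditions, and all six versions are chemically alike and share one tip. Whatever fraction escapes will be the same for each, leaving the ratio intact. I'll run the plan as written, in 6%, and report the ratio.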